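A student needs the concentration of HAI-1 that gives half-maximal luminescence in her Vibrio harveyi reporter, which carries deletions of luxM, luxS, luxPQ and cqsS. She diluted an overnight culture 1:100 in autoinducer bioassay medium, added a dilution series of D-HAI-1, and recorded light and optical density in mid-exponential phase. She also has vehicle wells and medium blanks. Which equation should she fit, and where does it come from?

Start by counting the receptors that feed the relay. HAI-1 alone can leave a young luxM luxS culture nearly dark because empty AI-2 and CAI-1 receptors keep supplying phosphate. This reporter lacks both of those receptors. LuxN is the only one of the three remaining, so an ordinary single-signal curve is appropriate.

Light scales with cell number, which gives the normalized response R = (light − blank)/OD.

As the HAI-1 concentration c rises, more LuxN binds ligand, kinase activity falls, and LuxR and light increase. Binding eventually saturates, so the response runs from a baseline to a plateau. An empirical exponent n allows for the steepness of the downstream circuit:

R(c) = R₀ + (Rmax − R₀) × cⁿ/(Kⁿ + cⁿ).

Fit all four parameters, including the vehicle wells, and report K as the half-maximal concentration. No AI-2 supplement is needed, and any CAI-1 that accumulates has no CqsS to act on.

Reported HAI-1 responses vary among laboratories, so she should check that her own series covers both plateaus and that the residuals show no trend.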